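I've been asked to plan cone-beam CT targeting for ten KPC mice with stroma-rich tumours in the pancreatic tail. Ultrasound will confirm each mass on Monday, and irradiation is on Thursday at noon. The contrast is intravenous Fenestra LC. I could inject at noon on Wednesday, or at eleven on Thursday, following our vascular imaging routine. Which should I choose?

With a spontaneous model, people worry that some mice won't have a tumour, but Monday's ultrasound covers that.

What bothers me is taking an interval that suits the quickest compartment and applying it to a sluggish one. Anything with a long lag then reads as a blank. Some variants of the protein α-synuclein look inert for a week in an aggregation assay, only to outshine the normal form later, for reasons unknown.

At one hour I'd mainly see vessels. I'd have no clear target, and might decide that a liver agent can't penetrate the stroma.

In fact Fenestra LC does collect in these tumours, giving patches up to liver brightness at 24 hours and detectable contrast at six days. That is unexplained and rests on few mice, so I'll compare my images with the ultrasound. I'll inject the supplier's dose on Wednesday, look for an unevenly bright mass distinct from liver and spleen, and include its dim parts in the contour.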